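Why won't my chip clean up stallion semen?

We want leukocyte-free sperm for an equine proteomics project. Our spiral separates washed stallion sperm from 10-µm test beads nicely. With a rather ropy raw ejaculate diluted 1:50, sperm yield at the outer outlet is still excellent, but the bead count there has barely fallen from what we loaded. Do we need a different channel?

Counts like these can arise when gel-like material survives dilution and, apparently, pushes large beads outward while sperm focus normally. Dilution alone therefore won't guarantee washed-cell performance.

Before redesigning, recirculate the outer fraction at the same flow for about four passes, discarding the inner fractions. Expect the first one or two mainly to condition the fluid and later ones to purify it.

This is extrapolated from limited human evidence, so count beads every pass, watch for their return inward and verify with equine leukocytes. If they never return, dilute further or prewash.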